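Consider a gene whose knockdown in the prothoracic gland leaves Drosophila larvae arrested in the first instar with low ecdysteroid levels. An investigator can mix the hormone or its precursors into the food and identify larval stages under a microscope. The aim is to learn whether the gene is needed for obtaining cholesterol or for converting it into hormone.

RNAi rarely removes all activity, and a weakened pathway makes more hormone when given more starting material. Most larvae may thus gain one instar on cholesterol or 7-dehydrocholesterol even when sterol supply is normal.

**Question 1. What should be fed and scored, and why?**

Give knockdown and control larvae vehicle, cholesterol, 7-dehydrocholesterol, ecdysone or 20-hydroxyecdysone, adding 5β-ketodiol and 5β-ketotriol groups where available. Try cholesterol at 40 µg per ml of food, and include npc1a RNAi as a known supply defect. Rear at 25°C, then record L1, L2 and L3 percentages and body size on day 5. Follow the cholesterol animals to the end of development. Looking past L2 matters most, because stopping there favors a supply diagnosis however small the p-value. Lines that arrest later require a later endpoint.

**Question 2. How do the counts become a diagnosis?**

Using L3 proportions, compute R = (P − V)/(E − V), where P is precursor, V is vehicle and E is ecdysone. If E is low, fix that first. R near one means full rescue, but there is no established cutoff, so consider the scatter among replicates.

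Nearly normal development on cholesterol points to uptake or trafficking. A sudden transition from low to full rescue puts the last bottleneck between those two compounds, without excluding earlier ones. Incremental improvement suggests that many enzymes are reduced. Without late intermediates, full rescue by hormone alone cannot separate general weakness from a block beyond 7-dehydrocholesterol.

**Question 3. How should the diagnosis be confirmed?**

These patterns come from few knockdowns, and compound delivery can distort them. Quantify nvd, spok, sro, phm, dib and sad RNA in dissected ring glands, since a shrunken gland lowers whole-animal values. Obtain L3 glands by holding off RNAi until L2 with temperature-sensitive Gal80. Do not treat raised npc1a expression or higher titers on cholesterol as proof of faulty transport, because both also accompany reduced enzyme expression.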